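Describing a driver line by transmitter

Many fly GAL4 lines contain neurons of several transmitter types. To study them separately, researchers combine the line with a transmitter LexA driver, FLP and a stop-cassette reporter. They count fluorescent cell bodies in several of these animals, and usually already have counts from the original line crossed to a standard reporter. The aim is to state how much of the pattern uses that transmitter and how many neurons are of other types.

Simply dividing or subtracting these counts can overstate the fraction and understate the remainder, because an intersection can label cells outside the counted parent. The three major transmitter intersections can total nearly twice the parent, although how often is unknown. Sum yours, remembering that a match does not prove nesting.

Measure composition within the parent genotype instead. Stain for GABA, or use in situ hybridisation for ChAT or VGlut, and divide double-positive cells by all reporter-positive cells in each animal. Until then, report the counts separately, with no percentage or remainder.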